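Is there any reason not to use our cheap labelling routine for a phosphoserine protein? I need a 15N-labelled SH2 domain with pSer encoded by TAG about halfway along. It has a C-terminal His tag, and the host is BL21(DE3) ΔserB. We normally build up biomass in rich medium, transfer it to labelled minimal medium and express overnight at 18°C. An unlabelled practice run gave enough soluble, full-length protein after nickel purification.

**Top answer:** Your routine is reasonable here. The time to avoid it is when the host lacks release factor 1, as B95 derivatives do. In those cells, missed phosphoserine insertions become full-length proteins containing ordinary amino acids, and dense cultures can produce mostly the wrong thing. They call for dilute, warm growth in complete labelled medium.

BL21(DE3) ΔserB still has RF1. A missed insertion therefore mostly ends the chain at TAG. Those fragments never acquire your C-terminal tag, so they should pass through the nickel column. You pay mainly in yield, and you already know that yours is sufficient.

Grow the biomass, pellet it gently, resuspend in the 15N medium and induce at 18°C just as you practised. Remember that ΔserB cells need a serine source, and that unlabelled serine will dilute your label. Give the finished sample the usual Phos-tag and intact-mass checks, since phosphate can be lost after incorporation in either kind of host. There is no need to redesign the expression.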